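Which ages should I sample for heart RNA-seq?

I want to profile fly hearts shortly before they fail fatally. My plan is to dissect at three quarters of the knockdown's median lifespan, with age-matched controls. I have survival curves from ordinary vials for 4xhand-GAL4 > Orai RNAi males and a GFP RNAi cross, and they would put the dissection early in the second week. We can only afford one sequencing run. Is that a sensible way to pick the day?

First redo the survival curves with both wings clipped from every knockdown and control fly on its eclosion day, and choose your date from those.

Orai RNAi under 4xhand-GAL4 harms wings too, most likely because hand is expressed in the little pumps that serve them. Flies with ragged wings may die stuck to food or plastic well before their hearts give out. The GFP cross has no such handicap. The lifespan gap can consequently look about two and a half times its proper size, and you could be sampling weeks too early.

Here is how I would get the date.

1. Start each fly's clock when it emerges, as the knockdown can lag by a day. Sort by sex and write down wing condition. Take flies regardless of appearance, or you may end up sequencing the weakest knockdowns.
2. Before that day ends, snip the wings close to the hinge with fine scissors, keeping clear of halteres, legs and thorax. Use the same short CO₂ exposure throughout.
3. Allow recovery and house no more than ten together at 25 °C. Flip every third day, logging dead and stuck flies.
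4. Obtain Kaplan–Meier medians from at least three independent cohorts of around 30 per genotype, or more if they are noisy. Control minus knockdown gives each cohort's deficit.
5. Carry unclipped groups too. The amount by which their deficit exceeds the clipped one estimates the wing effect.
6. Cross-check survival and contractility with tinC-GAL4, which leaves wings alone. If the driver with healthier hearts kills faster, look outside the heart.
7. Dissect at 0.75 times the clipped knockdown median, using identically clipped flies of both genotypes.

Don't just rescale your existing curve. The inflation factor has little data behind it, and trapping hasn't been shown directly. Other tissues may also matter after clipping, so confirm poor contraction at your chosen age before paying for libraries.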